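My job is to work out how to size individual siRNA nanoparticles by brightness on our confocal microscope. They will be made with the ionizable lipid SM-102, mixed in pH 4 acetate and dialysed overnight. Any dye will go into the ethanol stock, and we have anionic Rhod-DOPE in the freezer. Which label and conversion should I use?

I would be relying on a tagged molecule to behave like a plain one, yet attachments can create interactions of their own. Yeast geneticists meet this when a protein with a tag on its end rescues a defect that the normal protein cannot, by a mechanism nobody knows.

Here the tagged lipid is negative, and SM-102 will be positive during mixing. If the dye ends up throughout the particle and I convert brightness as area, a twofold radius difference will look 2.8-fold.

In MC3 particles, premixed Rhod-DOPE does follow volume, probably through capture in the core, so RNA per rhodamine barely varies with size. For SM-102 that is only a suspicion. I'll choose a labelled PEG-lipid, which reports area with MC3, and calibrate it against radii from scattering. I'll take square roots of brightness only if the log–log slope is near 2.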